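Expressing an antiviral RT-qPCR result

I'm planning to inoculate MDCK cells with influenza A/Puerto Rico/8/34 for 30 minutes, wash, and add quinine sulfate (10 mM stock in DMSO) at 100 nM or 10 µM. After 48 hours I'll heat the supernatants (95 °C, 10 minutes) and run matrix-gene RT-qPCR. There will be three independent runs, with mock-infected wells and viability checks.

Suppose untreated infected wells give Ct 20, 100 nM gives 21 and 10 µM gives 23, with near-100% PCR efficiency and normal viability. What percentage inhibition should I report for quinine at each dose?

At near-100% efficiency, each extra cycle means half as much template, so shifts of one and three cycles leave 50% and 12.5% of the untreated signal.

I wonder about the solvent, since the comparison wells are untreated. Diluting a 10 mM stock gives 0.1% DMSO at 10 µM and 0.001% at 100 nM. Neither is likely to cause even a twofold fall in yield, particularly with normal viability, although matching DMSO across wells would be tidy.

Could quinine disturb the assay, given that the supernatant is only heated? It fluoresces, but mainly under ultraviolet excitation, away from the usual qPCR channels, and it is diluted further in the reaction. Inhibition by the medium should be shared across wells and largely cancel.

I would report 50% inhibition at 100 nM and 87.5%, or about 88%, at 10 µM, calculated as 100 × (1 − 2^−ΔCt) against the untreated infected wells in each run. I would label these as reductions in supernatant matrix-gene RNA at 48 hours, since infectious titre was not measured. The 50% is the less precise figure, because an error of 0.3 cycles would move it between roughly 38% and 59%.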